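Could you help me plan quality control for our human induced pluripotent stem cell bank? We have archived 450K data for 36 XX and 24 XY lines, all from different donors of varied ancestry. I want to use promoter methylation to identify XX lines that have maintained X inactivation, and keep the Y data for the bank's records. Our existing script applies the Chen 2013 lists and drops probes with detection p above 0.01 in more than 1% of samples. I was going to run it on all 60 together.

Your most important change is the variant list. Chen's polymorphic list has no X or Y probes, so a donor's genotype could be mistaken for altered methylation at an X promoter. Keep your autosomal workflow and handle the sex chromosomes as follows.

1. Establish what each file covers. Link its IDs to the 450K manifest and count unique probes on each chromosome. An empty X row means X was not covered. Never estimate that row from the overall percentage.

2. Bring in a recent annotation and verify its X coverage the same way. Prefer one that considers the last five bases and extension site. Above 1% minor allele frequency, plan on losing about 150–180 X probes. Fewer than ten on Y is normal. For donors from underrepresented populations, examine fluorescence intensities too, since their variants may be uncatalogued.

3. Count cross-reactive probes on their own. Chen's list for these does cover both chromosomes, which can disguise the other file's gap. Such lists flag roughly 800–1,300 X and 115–175 Y probes.

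4. Judge Y detection and variability in the 24 XY lines only. Your XX lines supply background there, so pooling would discard most Y probes. Use all 60 lines for bead counts and X detection.

5. Refine the promoter set before scoring inactivation. Consider removing repetitive elements and cancer-testis promoters. The latter typically carry methylation whatever the inactivation state. If an interesting signal falls in a retained repeat or the X-transposed region, confirm that its probe aligns uniquely.

6. Keep a table of losses by step and chromosome, and follow up any surprising zero or almost complete loss. Put the reference versions, frequency thresholds and numbers actually removed in the bank's records. Label any X results from the old script as unfiltered for polymorphisms.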